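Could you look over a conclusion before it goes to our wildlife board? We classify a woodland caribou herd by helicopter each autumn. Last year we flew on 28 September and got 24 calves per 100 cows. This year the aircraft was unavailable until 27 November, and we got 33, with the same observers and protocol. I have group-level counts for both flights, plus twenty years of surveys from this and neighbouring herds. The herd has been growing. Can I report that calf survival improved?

The usual argument is that calves keep dying, so a November flight can only understate the improvement. But observed ratios can rise through autumn despite those deaths, possibly because mothers join conspicuous groups later than other cows. Identical observers would not prevent that. The evidence is observational and regional, so check your own archive.

Fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, separately for growth and decline periods. Confirm that dates have not drifted so steadily that date and year are inseparable.

Using the growth slope, bring this year's ratio back to 28 September as 33 − 60b. Repeat at both confidence limits of b, even if it is nonsignificant, and include both flights' sampling error by resampling groups.

A slope of just 0.15 calves per 100 cows per day would erase your nine-calf gain, and that is plausible in a growing herd. If timing and sampling error could cover the gap, tell the board that improved survival is not established.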